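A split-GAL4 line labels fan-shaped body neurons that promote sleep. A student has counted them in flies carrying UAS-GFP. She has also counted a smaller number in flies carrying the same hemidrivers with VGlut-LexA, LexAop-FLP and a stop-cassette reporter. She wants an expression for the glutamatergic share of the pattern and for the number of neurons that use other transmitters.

Let P be the parent count. The second genotype has its own reporter, so it labels S cells within that pattern plus X outside it, giving I = S + X. Thus I/P exceeds S/P by X/P, and P − I understates the remainder by X. Finding I below P does not make X zero, and limited evidence suggests X can reach about half of P.

She should therefore detect VGlut by in situ hybridisation in parent flies and divide double-positive cells by all GFP cells per brain. Until then, she should report both counts without a share or remainder.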